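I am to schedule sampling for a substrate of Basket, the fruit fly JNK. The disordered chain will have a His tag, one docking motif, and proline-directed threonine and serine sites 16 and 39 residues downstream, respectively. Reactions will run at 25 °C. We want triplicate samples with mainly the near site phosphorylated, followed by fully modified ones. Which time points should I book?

Any schedule I write assumes that the closer target reacts sooner, yet these targets differ in chemistry as well as position. A flexible tether can give an enzyme similar access to a long stretch of chain, leaving each target's own reactivity to decide the race.

Here the far site has serine, which could make it the faster one. My early samples would then hold the wrong species, and three replicates would simply agree on the error.

With mammalian JNK1, order about 13 to 43 residues downstream can depend mainly on the acceptor, serine beating threonine, and on its flanks. Distance adds little, although upstream sites are strongly suppressed. Results from other labs are mixed, and for Basket this is only my suspicion.

So I will book a pilot first, following both sites by NMR and assigning peaks with single alanine mutants. Separately swapping the segments, moving the motif and exchanging the acceptors should show what controls the order. If it is sequence, I will put serine near and threonine far, with matching flanks.

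Then I will fit each site to 1 − exp(−kt), book the early samples at 2.3/k_fast and the final ones no sooner than 3/k_slow. If the rates differ only twofold, the late site will already be 68% occupied in the early samples, so I will redesign before running triplicates.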